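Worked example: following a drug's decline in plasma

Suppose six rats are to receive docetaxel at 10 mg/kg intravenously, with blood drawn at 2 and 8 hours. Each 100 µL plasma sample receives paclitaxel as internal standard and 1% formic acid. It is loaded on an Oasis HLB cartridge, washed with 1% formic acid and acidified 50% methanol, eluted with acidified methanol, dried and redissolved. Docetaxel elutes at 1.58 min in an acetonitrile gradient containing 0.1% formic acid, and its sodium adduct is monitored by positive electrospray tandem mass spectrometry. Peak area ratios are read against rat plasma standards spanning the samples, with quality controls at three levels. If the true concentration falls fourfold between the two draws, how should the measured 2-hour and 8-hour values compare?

Let's write down what we measure: docetaxel area divided by paclitaxel area, converted to concentration using plasma standards. Any constant proportional error disappears when we divide the 2-hour value by the 8-hour value. We're looking for something that treats the two draws differently.

Plasma components such as phospholipids could survive the cartridge and alter ionisation at 1.58 minutes. But both samples come from the same rat, the standards are also in rat plasma, and paclitaxel is a close relative that should correct part of any variation. To turn fourfold into twofold, we would need an uncorrected twofold difference in response between draws. After this cleanup, a rough residual of 10 to 15% is more plausible.

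What about something that does change with time? If the dose contains polysorbate 80, that could suppress the signal in samples while being absent from standards and quality controls. This matters most in the first minutes after injection, however. Rodent plasma breaks it down rapidly, and by 2 hours, with extraction and chromatography also intervening, we wouldn't expect enough interference to reshape the decline.

We might also wonder about the sodium adduct, since its yield depends on available sodium. The washes remove most plasma salt, leaving solvents and glassware as a broadly common source. Paclitaxel forms sodium adducts similarly, and substantial drift in the ratio would show in the quality controls. Nothing there favours one time point.

With standards spanning both concentrations, we should measure 2-hour values about four times the 8-hour values, so each rat's later result should be about 25% of its earlier one, allowing for ordinary assay scatter. That is two halvings in six hours, or an apparent half-life of about three hours over this interval.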